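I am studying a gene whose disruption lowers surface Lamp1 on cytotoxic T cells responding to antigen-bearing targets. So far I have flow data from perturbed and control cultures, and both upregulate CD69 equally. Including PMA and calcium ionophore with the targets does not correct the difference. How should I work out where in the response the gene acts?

Test target contact before granule function. Your drugs replace proximal TCR signals, but the extra secretion that targets elicit still requires integrins. Failed adhesion or force transmission can thus prevent rescue while CD69, surface LFA-1 and centrosome polarisation all look healthy.

1. Run unstimulated, drugs-only, targets-only and combined conditions, reading Lamp1 and CD69 at 90 minutes. Begin with 10 ng/mL PMA and 1 µM A23187, titrate antigen, and include 10 µg/mL LFA-1-blocking antibody alongside its isotype control.

2. Take combined Lamp1 minus drugs-only Lamp1. This is the central comparison. If only that difference shrinks, suspect contact. If the drugs-only response falls, suspect secretion, as long as control cells rise well above background.

3. Label T cells and targets differently, mix them 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive flow events by all T cell events. Imaging established pairs misses the cells that never attached.

4. Stimulate with beads carrying peptide-MHC, with or without ICAM-1. The ligands must sit on the same bead to boost secretion. An absent boost implicates the LFA-1 pathway.

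5. If the results point to integrins, measure binding through adhesion to ICAM-1 and pulling through DNA tension probes. Cells can bind without pulling, although a separate role for force is less certain than the need for contact.

Stain your targets for ICAM-1 too. If they lack it, LFA-1 blockade may do nothing while other integrins remain essential. This reasoning rests largely on cultured mouse T cells, and reports from other groups are mixed, so verify the drugs-only response and antibody effect in your system.

Move to transport, docking and fusion when contact passes these tests. Meanwhile, report that efficient target-induced degranulation requires the gene, that bypassing proximal signalling gives no rescue, and that adhesion, granule delivery and fusion remain open.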